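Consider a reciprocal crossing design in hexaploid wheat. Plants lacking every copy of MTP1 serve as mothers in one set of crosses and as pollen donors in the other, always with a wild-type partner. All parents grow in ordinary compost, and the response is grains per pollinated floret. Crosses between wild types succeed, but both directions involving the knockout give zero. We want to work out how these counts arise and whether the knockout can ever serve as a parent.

Seed set is roughly the probability of functional pollen multiplied by that of a functional carpel. Both collapse when floral zinc becomes toxic. Floral zinc reflects uptake minus what is retained along the way, and knockout stem nodes retain too little. Ordinary compost therefore zeroes whichever factor the knockout contributes.

With retention lost, supply must fall drastically, since halving soil zinc still gives no selfed seed. Wash seedling roots clean, transplant into sand and perlite, and give complete feed containing 0.005 µM zinc until maturity. Evidence covers one cultivar, so verify selfed seed set in yours.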